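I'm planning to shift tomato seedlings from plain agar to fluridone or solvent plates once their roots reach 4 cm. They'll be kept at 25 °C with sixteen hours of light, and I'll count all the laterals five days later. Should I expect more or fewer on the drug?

**Best answer:** Your count spans tissue that meets the drug already formed and tissue that develops in it. Whenever components pull opposite ways, their total understates both. A worm's overall bending, for example, can look steady while it turns less and undulates more.

If your first 4 cm gains branches while the rest loses them, the total could go either way, or falsely suggest no effect.

For tomato that's a suspicion. In Arabidopsis, fluridone does raise lateral number on old root, apparently via a brief auxin increase, and lowers it on new root, so denser branching isn't just shortening. To find out, mark each tip at the shift, photograph daily, and count both zones against the corresponding control zones, especially around days three and four. Any induction should appear above the mark.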